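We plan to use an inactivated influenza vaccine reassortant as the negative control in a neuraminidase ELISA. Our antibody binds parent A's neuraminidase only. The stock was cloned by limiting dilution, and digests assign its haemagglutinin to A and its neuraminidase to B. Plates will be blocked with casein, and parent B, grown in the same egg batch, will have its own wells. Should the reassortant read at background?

Binding to egg proteins is the familiar nuisance, but the parent B wells will reveal that. Your prediction also requires something to be absent, on the word of a test that can miss minorities. In any preparation certified that way, an overlooked component can produce real signal.

It should read at background if it is what the label says. If some A neuraminidase remains, it could read high, and you might blame cross-reaction with A's haemagglutinin and discard a good antibody.

Cloned reassortants can carry both parental versions of a segment that digests assign to one, in quantities that plain Sanger sequencing picks up. Seeding by several particles is probably responsible. Their proteins also often differ from the parents' in sequence.

Sequence all segments from the harvest used for your antigen, alongside both parents, checking the neuraminidase traces especially for doubled peaks and substitutions. Have the live stock plaque-purified again, then genotype several subclones and test them by ELISA. Use a verified subclone as your control, and attribute any signal to another segment only if it persists in verified, independently derived clones.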